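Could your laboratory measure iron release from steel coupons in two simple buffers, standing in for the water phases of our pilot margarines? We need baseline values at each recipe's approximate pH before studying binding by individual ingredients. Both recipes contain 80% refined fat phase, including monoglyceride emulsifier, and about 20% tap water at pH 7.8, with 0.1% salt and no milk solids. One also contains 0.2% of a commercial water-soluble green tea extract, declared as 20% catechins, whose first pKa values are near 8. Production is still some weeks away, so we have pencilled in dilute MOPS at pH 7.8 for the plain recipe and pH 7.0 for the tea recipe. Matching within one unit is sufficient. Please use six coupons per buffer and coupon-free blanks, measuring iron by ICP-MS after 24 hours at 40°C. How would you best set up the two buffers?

MOPS binds iron only weakly and buffers well from about pH 6.5 to 7.9, so it suits a baseline measurement if the water phases fall in that range. For the plain recipe, that is likely. Refined fat, monoglyceride and salt contribute little acid, and tap water typically carries one to four millimolar bicarbonate to absorb it.

The tea recipe is less certain. A water-soluble extract added at 0.2% of the product ends up mainly in the fifth that is water, at about 10 grams per litre. Catechins account for 2 grams, or roughly 5 millimolar. With pKa values near 8, they would bring ordinary tap water to around pH 7, in agreement with the pencilled value.

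But what is in the other 8 grams? Tea extracts commonly contain gallic, quinic and other acids far stronger than catechins, and commercial powders may include added citric or ascorbic acid. If free acids made up just 3% of the powder, at 100 to 200 grams per equivalent, they would supply 1.5 to 3 milliequivalents per litre. That could consume most or all of the bicarbonate, leaving the extract to set the pH, plausibly at 5 or below. The declaration cannot settle this, but an error beyond the permitted unit is quite possible.

Such an error would matter. Near pH 7, released iron oxidizes and precipitates readily, partly on the coupon, whereas at pH 5 protective films are less stable and ferrous iron can remain dissolved all day. A neutral baseline could therefore greatly understate release, and an effect of acidity would later be credited to binding by tea ingredients.

The plain buffer can go ahead as 10 millimolar MOPS, adjusted to pH 7.8 at 40°C. The second should await a measurement that needs no margarine. Dissolve 1 gram of the actual extract and 0.5 gram of salt in 100 millilitres of the plant's tap water, read the settled pH at 40°C, and match it with a weakly binding buffer, such as MES near pH 5.5.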